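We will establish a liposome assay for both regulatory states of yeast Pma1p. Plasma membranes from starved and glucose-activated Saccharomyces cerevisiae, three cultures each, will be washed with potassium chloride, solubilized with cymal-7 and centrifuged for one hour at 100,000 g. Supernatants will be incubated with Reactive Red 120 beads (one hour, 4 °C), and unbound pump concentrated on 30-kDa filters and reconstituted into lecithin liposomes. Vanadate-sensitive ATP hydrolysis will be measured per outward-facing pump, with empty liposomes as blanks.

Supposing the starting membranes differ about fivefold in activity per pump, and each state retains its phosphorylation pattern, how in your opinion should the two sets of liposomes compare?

Let's start with what carries the fivefold difference. Glucose leads to phosphorylation of Pma1p's C-terminal tail, which relieves the tail's inhibition of the pump. Both the tail and its phosphates travel with the protein, and we are told that the phosphorylation patterns survive.

We might wonder whether the starved pump is slow because acetylated tubulin is bound to it. If that came through purification, we could mistake a contaminant's effect for an intrinsic property. To explain a fivefold gap, though, it would have to silence about 80% of the pumps, even with complete inhibition. We would need nearly stoichiometric tubulin to survive a salt wash, detergent, ultracentrifugation and the dye beads. That is unlikely, and it would give a conspicuous band near 50 kDa beside the 100-kDa pump. Traces could not do it. Nor should losing tubulin activate the basal pump, since its own tail supplies the restraint.

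We could also ask whether cymal-7 or lecithin changes activity. Absolute turnover may well shift, but both forms get the same treatment and end up in the same lipid. Collapsing the ratio would take selective, lasting disruption of autoinhibition, which we have little reason to expect from this mild procedure. Counting outward-facing pumps already handles differences in incorporation and orientation.

So we should expect the glucose-activated liposomes to hydrolyse ATP roughly five times faster per accessible pump than the starved ones. We should compare them at the pH and ATP concentration used for the membranes, because the ratio depends on both.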